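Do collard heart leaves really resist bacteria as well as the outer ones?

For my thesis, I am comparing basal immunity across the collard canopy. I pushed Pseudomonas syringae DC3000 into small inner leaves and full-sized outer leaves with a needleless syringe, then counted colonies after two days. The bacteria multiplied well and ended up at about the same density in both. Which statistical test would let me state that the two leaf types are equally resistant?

No test on those counts can establish that, because the strain may be erasing the difference. DC3000 makes coronatine, which turns up jasmonate signaling and turns down salicylic acid defenses. That happens inside the tissue, so bypassing stomata with a syringe doesn't avoid it. In Arabidopsis, the wild type can grow equally in young and mature leaves while a coronatine-deficient mutant does better in the young ones. Salicylic acid suppression is the likely, though unproven, reason.

The first step below matters most.

1. Request an existing coronatine-deficient strain and run it beside its parent. Base your main comparison on the mutant.
2. Pick both ages from the same plants. Use adult leaves, with young ones still dividing over most of the blade and mature ones fully grown but not senescing. Merely expanding leaves are intermediate. A cyclin B1 reporter settles this in Arabidopsis, but you will need to validate staging in collards.
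3. Start with the Arabidopsis dose, OD600 0.0002 in 10 mM MgCl₂, and plate immediately after infiltration to verify equal delivery.
4. After 48 hours, harvest eight samples for every age and strain, pooling four discs from different leaves in each. Do three independent runs, using a pilot to adjust the numbers.
5. Subtract the mature mean log₁₀ CFU/cm² from the young mean for each strain. Add confidence intervals and test age × strain.
6. Spray spare plants with water or 50 µM benzothiadiazole and assay PR1 expression after 24 hours. Stronger induction in outer leaves would be independent support.

If the difference is positive for the mutant and near zero for the parent, outer leaves have extra resistance that the wild type overcomes.

Treat this as a check of whether masking occurs in collards. Reports from different labs conflict, and virulent bacteria don't hide age effects in every host. Meanwhile, write only that DC3000 grew equally.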